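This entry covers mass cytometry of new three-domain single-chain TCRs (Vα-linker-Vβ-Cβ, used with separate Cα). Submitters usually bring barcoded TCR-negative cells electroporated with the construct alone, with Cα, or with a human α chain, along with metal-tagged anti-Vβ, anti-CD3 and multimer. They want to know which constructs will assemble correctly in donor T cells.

1. Add barcodes for construct plus α and full-length β, and construct plus α and Cα, with and without β. Almost any α rescues expression when it has no rival, so only mispairing that withstands these competitors counts toward rejection.
2. Use parental and several unrelated human α chains, because their strengths vary. Choose a nonparental β of another Vβ family to keep staining unambiguous.
3. Duplicate the set with a CDR3α point mutant that expresses with Cα but loses multimer binding. Recovery with parental α identifies Vα replacement, whereas the original can bind simply by borrowing Cα.
4. Divide the Vβ signal with α and β by that with Cα only, first subtracting the construct-alone signal from each. Compare against replicates, since this ratio is unvalidated. Disregard CD3, which ordinary αβ receptors also raise.
5. Advance constructs with low ratios, little recovery and strong unmutated binding when α and Cα are both present.
6. Compare mutant plus parental α against mutant plus Cα in primary cells, because supporting evidence is limited and lines can miss replacement.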